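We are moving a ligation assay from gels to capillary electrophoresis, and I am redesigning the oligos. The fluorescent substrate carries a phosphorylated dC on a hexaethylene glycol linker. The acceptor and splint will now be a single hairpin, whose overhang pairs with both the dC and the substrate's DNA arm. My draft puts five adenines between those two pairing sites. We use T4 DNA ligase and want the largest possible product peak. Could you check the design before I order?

Replace the five adenines with two thymidines. Folding the splint into a hairpin does not change the distance that the linker must cross. Adenines look like a good imitation of a helix, but their stacking can hold the dC's pairing site out of reach. Thymidines can loop out, so they tolerate extra length much better. This explanation is inferred from yields and geometry.

A tether typically spans 0.79 times its extended phosphate-to-phosphate length, which makes about 19 Å for your 24.5 Å linker. For n stacked bases, set m = n + 1 and calculate d = √[(3.3m)² + (20 sin(17.3° × m))²] in ångströms. Two bases give 18.6 Å, whereas five give about 28 Å.

Start with 3.3 µM substrate, 4 µM ligase, 1.25 equivalents of hairpin and no more than 33 µM ATP at 20°C. Sample over 20 hours, quantifying substrate, adenylated intermediate and product under denaturing conditions. The guidance rests on one short model junction, so order a three-thymidine hairpin too and compare their product peaks.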